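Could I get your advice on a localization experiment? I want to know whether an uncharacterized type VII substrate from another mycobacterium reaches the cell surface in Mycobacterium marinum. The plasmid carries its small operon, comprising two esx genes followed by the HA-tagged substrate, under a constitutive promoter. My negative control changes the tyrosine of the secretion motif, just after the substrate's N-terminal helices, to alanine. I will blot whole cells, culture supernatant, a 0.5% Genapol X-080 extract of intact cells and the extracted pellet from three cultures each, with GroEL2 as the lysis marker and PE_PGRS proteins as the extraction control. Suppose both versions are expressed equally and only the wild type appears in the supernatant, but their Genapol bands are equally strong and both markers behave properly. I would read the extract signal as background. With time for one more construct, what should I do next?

Equal expression means that the mutant's absence from the supernatant is unlikely to be a matter of abundance, so the tyrosine does matter for release. Clean GroEL2 argues against general lysis, and the PE_PGRS signal shows that extraction worked in both strains. Genapol could still pull an overexpressed, envelope-associated protein from cells without releasing GroEL2, so background remains a reasonable explanation.

But calling it background assumes that the mutant cannot leave the cell, and you have shown only that it does not accumulate in the medium. Type VII substrates travel as folded complexes, and two Esx proteins encoded beside a substrate with N-terminal helices are likely to be its partners. They may supply a secretion signal of their own, which your mutation leaves intact. The mutant complex could then cross the envelope but fail to be released. That would give the same blots, and by subtracting the mutant band you would discard the very surface localization you are looking for.

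Your last construct should therefore remove the partners' contribution. Another substitution in the substrate's motif would leave it untouched, and moving the tag would not address it. A point mutation in an Esx protein would be gentler, but in an uncharacterized system you could pick the wrong residue and have another uncertain negative. Deleting both genes avoids that guess. Its cost is that the substrate may become unstable, in which case a missing band would mean little.

I would delete both esx genes from the tyrosine mutant plasmid, preserving the promoter and the substrate's translation signals, and fractionate it beside your existing strains. Judge each extract against its whole-cell level, and check surface exposure by protease treatment of intact cells, which remains informative even if the new version is unstable. An accessible band that depends on the partners would support export to the surface, whereas a protected band that persists without them would support background. I do not strongly favor either outcome, so leave the extract signal unassigned for now.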